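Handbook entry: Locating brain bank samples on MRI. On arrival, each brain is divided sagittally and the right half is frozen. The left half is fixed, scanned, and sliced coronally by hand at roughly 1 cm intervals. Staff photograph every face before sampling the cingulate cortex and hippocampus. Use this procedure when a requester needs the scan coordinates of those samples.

A quick flat match would put parts of a curved face at the wrong depth. One gently curved surface is enough here, however. Separate, blended fits are needed when joined hemispheres shift against each other between scanning and cutting. Our specimens are single hemispheres throughout, so register once.

1. Mask the specimen and downsample the grayscale photograph to MRI resolution. Compare modality independent neighborhood descriptors, because they tolerate differing contrast.
2. With a bounded, gradient-free optimizer, search about 20 mm of depth and 30° about each axis, since hand cuts tilt. Refine from coarse to fine.
3. Fit a 3D affine transformation to absorb overall stretch.
4. Fit in-plane shifts at about 32 control points with Gaussian radial basis interpolation to capture local distortion.
5. Optimize in-plane and depth shifts together, allowing about 7 mm in depth, because sideways warping cannot repair a depth error.
6. Inspect gray-white overlays and the Jacobian, then check independent landmarks, because a convincing picture does not establish accuracy.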